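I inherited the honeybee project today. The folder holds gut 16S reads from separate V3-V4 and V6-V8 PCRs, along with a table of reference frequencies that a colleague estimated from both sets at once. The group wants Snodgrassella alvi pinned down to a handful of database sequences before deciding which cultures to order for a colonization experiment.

I need two more whole-community runs, one per region, with my colleague's settings. That table comes from fitting counts, so uneven amplification or miscalled bases could have pulled in extra Snodgrassella references. One region might well be sharper.

For each run, I'll take every S. alvi group, spread its frequency evenly over its members, and scale those shares, p, to total one. I'll report all three effective candidate counts, exp(−Σ p ln p). The smallest gives my working list. It could still be wrong, so I'll check it against both regions' reads before we order.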